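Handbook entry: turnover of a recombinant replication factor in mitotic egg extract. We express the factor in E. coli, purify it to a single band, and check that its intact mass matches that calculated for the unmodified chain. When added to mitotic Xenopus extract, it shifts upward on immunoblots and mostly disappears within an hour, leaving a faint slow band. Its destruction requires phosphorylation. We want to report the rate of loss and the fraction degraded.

Use the protein as supplied. A slow residue can be misleading when a substrate is made in reticulocyte lysate, whose kinases may give it a head start toward a protected, hyperphosphorylated form. That situation calls for comparison with a portion treated with bead-bound phosphatase. This factor never meets lysate, and its mass shows that it starts without phosphates, so there is nothing to remove.

1. Add 2 µL of protein to 18 µL of extract at 25°C. A fixed ratio keeps dilution of the extract constant.
2. Take 2 µL samples from time zero through an hour, so that you capture both the rate and the final level.
3. Run interphase and proteasome-inhibited reactions alongside to test dependence on mitosis and the proteasome.
4. Within the blot's linear range, sum all forms of the factor and divide by the sum at time zero. A band that has only shifted has not been degraded.
5. Repeat across extracts with standardized calcium and EGTA, because batches vary and calcium can accelerate degradation.

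Report the residue as part of the result.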